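A microbiologist would naturally assume that any antibacterial activity honey loses to catalase, a peroxide-destroying enzyme, was due to peroxide. However, catalase also blunts a second component, methylglyoxal, so the subtraction can award peroxide more than it earned.

Aminooxyacetate invites a similar assumption. It inhibits an enzyme that makes hydrogen sulfide, yet treated bacteria can release more gas, probably because related enzymes that consume sulfide are inhibited. In each case, treated minus untreated contains more than one process.

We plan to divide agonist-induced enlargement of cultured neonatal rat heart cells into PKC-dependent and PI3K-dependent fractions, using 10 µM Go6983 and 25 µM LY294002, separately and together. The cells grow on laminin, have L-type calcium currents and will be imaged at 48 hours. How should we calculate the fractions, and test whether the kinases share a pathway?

These fractions would also come from subtraction, which pools every process that a reagent disturbs. Both drugs reportedly affect L-type channels. If calcium entry promotes enlargement, as methylglyoxal adds to honey's activity, both fractions will be inflated. If it opposes enlargement, as consumption opposes sulfide release, they will shrink. The added danger here is that the drugs overlap, so a failure of their effects to add could suggest a kinase cascade that doesn't exist.

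Postpone the calculation until you have checked whether one off-target explains both effects. Tight replicates, viable cells and reduced phosphorylation cannot decide that. Compare an unrelated PKC inhibitor and wortmannin, at up to 1 µM and replenished to keep phospho-Akt suppressed. Apply the PKC activator PMA alone, and titrate nifedipine and diltiazem against enlargement. Estimate a kinase's contribution only when independent inhibitors concur, and otherwise report a drug-sensitive fraction with its target unassigned.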